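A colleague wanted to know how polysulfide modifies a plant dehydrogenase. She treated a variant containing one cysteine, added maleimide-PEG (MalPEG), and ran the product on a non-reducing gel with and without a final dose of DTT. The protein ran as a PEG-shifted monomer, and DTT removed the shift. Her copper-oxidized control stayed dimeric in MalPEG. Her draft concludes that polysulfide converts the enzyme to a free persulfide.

Her gel supports sulfur incorporation, but it cannot show what form the enzyme had before labeling. Polysulfide can join two subunits, probably through a sulfur chain, and that link can break during MalPEG treatment. Even a completely crosslinked sample can then appear as a monomer with removable PEG. The copper control offers no reassurance, because ordinary disulfides survive labeling.

She should divide freshly treated enzyme into three portions. One receives nothing, one receives 1–5 mM MalPEG, and one receives MalPEG followed by excess DTT. All three go, unboiled, on the same non-reducing SDS gel.

The unlabeled lane decides the matter. Its dimer intensity divided by its dimer plus monomer intensity estimates the crosslinked fraction. If it contains only monomer, she can report a persulfide or longer chain. If it contains dimer that disappears with MalPEG, she should report a probable sulfur bridge cleaved during labeling. Evidence for this behavior is limited and the mechanism is inferred, so she needs that lane to learn whether her enzyme is affected.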